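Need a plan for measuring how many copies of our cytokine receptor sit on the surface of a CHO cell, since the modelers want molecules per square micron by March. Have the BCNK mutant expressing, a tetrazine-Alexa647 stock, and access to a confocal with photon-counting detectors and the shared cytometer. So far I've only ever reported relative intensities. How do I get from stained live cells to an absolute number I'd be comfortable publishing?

Measure your labeled fraction, because live-cell labeling can slow sharply with most receptors still unlabeled, making counts severalfold low. This varies between systems, so check yours.

1. Wash out BCNK for an hour, detach with EDTA, and stain on ice to prevent internalization. Start with 1.5 µM for 5 minutes. More adds label slowly and may harm cells.
2. Run live singlets and Alexa647 MESF beads at identical settings, subtracting stained no-BCNK cells.
3. Divide by labeling efficiency, measured on an identically stained cytoplasmic C-terminal eGFP fusion. Get each fluorophore's brightness by solution fluorescence correlation spectroscopy (FCS), first unquenching the dye with 500-fold excess BCNK for 30 minutes. Image 15 to 40 membranes and calculate N = mean counts / (dwell time × brightness). Efficiency is 0.8 × N(dye) / N(eGFP), allowing for dark eGFP.
4. Divide by the area of similarly detached cells, stating that ignoring microvilli overestimates density.
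5. Repeat on three days, reporting median and spread.

Cross-check by membrane FCS on dim cells, which gives labeled density and needs the same correction. If the modelers need wild-type levels, compare both versions by antibody staining, because amber suppression usually lowers expression.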